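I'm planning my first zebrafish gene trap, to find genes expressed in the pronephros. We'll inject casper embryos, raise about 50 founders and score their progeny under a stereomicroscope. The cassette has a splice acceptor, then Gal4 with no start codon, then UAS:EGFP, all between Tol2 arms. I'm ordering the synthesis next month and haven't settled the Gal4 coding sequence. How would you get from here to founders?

People often fear that pigment will hide an internal organ, but casper fish lack the melanophores and iridophores that would get in your way.

I would think harder about the fact that your activator is supplied at whatever rate the interrupted gene happens to set, and always as a hybrid. An assay that scores only what is bright enough to see needs some margin. Modest supply and an awkward partner probably use up much of it, so that an intentionally feeble component drops out of view.

For you, that component would be Gal4-FF, which many choose as the gentle option. Your founders could transmit perfectly good insertions while their offspring looked blank, and you would lose months of rearing. Expect at least a threefold drop in yield, and possibly no lines, though the evidence is limited to one backbone.

So order Gal4-VP16. Its bad reputation comes from overexpression, and even very bright fusion lines show no obvious abnormalities when incrossed. Give embryos about 25 pg of plasmid plus 25 pg of transposase mRNA, leaving the mRNA out of a control group. At three days the controls should be dark, almost all the rest should have green cells, and 20–30% should be bright or broadly labelled. Raise those, and budget about seven founders per line of any pattern. Should you order a weaker activator as well, inject it in the same session and photograph it at the same exposure. If it looks dimmer, don't send it to the nursery.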